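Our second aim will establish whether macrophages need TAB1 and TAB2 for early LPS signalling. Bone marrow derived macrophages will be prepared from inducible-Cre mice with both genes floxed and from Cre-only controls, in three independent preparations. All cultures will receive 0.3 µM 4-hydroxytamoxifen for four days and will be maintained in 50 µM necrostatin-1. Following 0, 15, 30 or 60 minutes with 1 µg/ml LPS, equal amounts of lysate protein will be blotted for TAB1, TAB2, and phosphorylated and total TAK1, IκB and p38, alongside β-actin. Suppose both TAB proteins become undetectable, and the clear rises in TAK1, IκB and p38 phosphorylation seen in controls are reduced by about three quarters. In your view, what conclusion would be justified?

The first thing I would weigh is the necrostatin-1, because RIP1 can participate in signalling to NF-κB and p38. That role is mainly as a scaffold, however, whereas necrostatin-1 inhibits its kinase activity, and early LPS signalling runs largely through MyD88, the IRAKs and TRAF6. More directly, your controls receive the same 50 µM and still show clear phosphorylation. To create your result, the drug would have to block signalling selectively in the deleted cells, and there is little reason to expect an effect of that size. The shared tamoxifen treatment and Cre-only controls likewise account for those exposures.

I would also consider whether the deleted cells are simply dying or have lost TAK1 itself. Disrupting this complex can compromise macrophage survival, but necrostatin-1 restrains the RIP1-dependent death involved, and an hour of LPS leaves little time for extensive new loss. Explaining a three-quarter reduction would require most of the lysate to come from unresponsive, damaged cells, which is unlikely with an intact adherent culture. Your actin and total-protein blots will expose gross degradation or loss of TAK1. Read phospho-IκB against actin as well as total IκB, since the latter is degraded and resynthesised during this time course.

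You would be justified in concluding that TAB1 and TAB2, taken together, are required for most of the early LPS-induced phosphorylation of TAK1, IκB and p38 in these macrophages under your culture conditions. With total TAK1 preserved, that fits a role in activating TAK1 upstream of both branches. The double deletion does not tell you whether one protein matters more or whether they substitute for each other, which would take single deletions. The remaining quarter could reflect TAB3, another route or a few undeleted cells, so describe the response as strongly impaired.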